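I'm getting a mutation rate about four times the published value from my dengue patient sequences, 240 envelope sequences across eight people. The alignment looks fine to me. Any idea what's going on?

My best bet is that your calculation and the published one measure different things, with RT-PCR error next. Neither would show up as a bad alignment. I'd check in this order.

1. The quantities may differ. Differences per base sequenced give a mutation frequency, which reflects many rounds of replication and selection. That can't be compared directly with a rate per replication or substitutions per site per year. Check the paper's units and method, and recalculate to match.

2. You may be counting inherited variants repeatedly. Compare each sequence with its own patient's consensus, since an outside reference adds differences that predate the infection. Then count each distinct change once per patient. This applies to premature stops too, since defective genomes can persist, probably by using proteins from intact virus in the same cell.

3. The enzymes may be contributing. Cloned bulk PCR products retain polymerase errors, and Taq can contribute around one per kilobase or two, enough to swamp real diversity. The fix is direct sequencing of amplicons from limiting dilution, although reverse transcription errors will remain.

4. One or two patients may dominate. A mixed infection, contamination or a mislabelled sample adds many linked differences. Analyse distinct lineages separately, and re-extract anything that clusters with another patient.

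5. Some base calls may be wrong. Inspect the traces at variant positions, trim primers and weak ends, and make sure your script ignores gaps and ambiguity codes.

The quickest way to separate these is to list mutations by patient and position, marking each as shared or unique, and build one tree of all 240 sequences. Mostly shared changes point to the second cause, and a deep split within a patient to the fourth. Unique changes spread evenly across codon positions suggest enzyme error, while clusters at read ends suggest base calling.

If it's still unexplained, run a transcript from a cloned envelope gene through the same workflow to measure background. Should that be low, bootstrap your estimate by patient, because with eight people the interval may well include the published value.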